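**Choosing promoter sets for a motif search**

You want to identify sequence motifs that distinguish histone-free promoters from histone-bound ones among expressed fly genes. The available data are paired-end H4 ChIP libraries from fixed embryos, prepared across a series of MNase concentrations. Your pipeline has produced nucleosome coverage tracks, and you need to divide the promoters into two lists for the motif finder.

**Likely problem.** Lists based on those tracks will put fragile nucleosomes in the histone-free group, blurring the motif contrast. Perhaps a quarter of expressed fly promoters are affected. The gentlest digestion already shortens these particles below the nucleosome window, and all-length coverage is dominated by intact neighbors.

**Fix.** Rebuild the lists before searching.

1. In every digest, normalize fragments below 140 bp to their own total. Do the same for 140–200 bp fragments.
2. Locate peaks of at least five fragments in the gentlest digest's short class. Accept those outside ordinary nucleosomes or at least fourfold enriched over that digest's longer class.
3. Fit log2(short counts per million + pseudocount) against log2(concentration), and correct the slopes for GC content so that base composition does not drive your motifs.
4. Move promoters with a steeply declining peak within 200 bp upstream of the start site into a third, fragile list.

**Check.** Treat the remaining empty promoters as provisional, especially if gentle-digest short fragments × 170 / mappable genome size is near or below 1.3. Sparse data hide occupied sites.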